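Anyone editing genes in cultured cells would assume that a permanent, harmless edit keeps its frequency. Yet after polyethylenimine transfection it can become rarer, probably because edited cells got the heaviest dose of toxic reagent and divide less. In general, multiplying a mixed population shifts it towards its least encumbered members.

Exercise.

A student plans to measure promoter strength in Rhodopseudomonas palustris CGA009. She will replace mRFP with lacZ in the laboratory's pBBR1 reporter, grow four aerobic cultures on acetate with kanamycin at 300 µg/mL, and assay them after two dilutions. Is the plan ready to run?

Solution. Cells with the reporter resemble the edited cells, and each dilution lets plasmid-free competitors multiply. Her cultures will grow and make enzyme, but she should expect only about a third of the activity obtainable with good maintenance, and would underestimate the promoter. Her burden is inherited, whereas transfection is a single insult, so she needs continuing, effective selection.

She should use gentamicin at 300 µg/mL. Although kanamycin is just as good for pBBR1 with mRFP, it leaves less than one plasmid per chromosome when the cargo is lacZ or the origin is RSF1010. Poor killing is the suspected reason. She should record how fast wild type stops growing, allow ten days for survivors on drug-free agar, and confirm by mid-exponential qPCR that her lacZ strain has a marker-to-dxs ratio of at least one.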